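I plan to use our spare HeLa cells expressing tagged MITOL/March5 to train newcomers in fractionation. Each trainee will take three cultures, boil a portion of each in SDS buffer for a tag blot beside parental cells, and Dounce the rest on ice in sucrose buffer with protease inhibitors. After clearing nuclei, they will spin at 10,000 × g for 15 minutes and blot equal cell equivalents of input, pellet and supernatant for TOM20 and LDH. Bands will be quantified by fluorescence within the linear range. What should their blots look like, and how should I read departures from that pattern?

The whole-cell tag blot should show MITOL near 31 kDa plus the tag, absent from parental cells. Boiling can aggregate a multipass membrane protein, so a weak band with signal near the well need not mean lost expression. That would not undermine the fractionation, which rests on the other markers. Extra MITOL might alter mitochondrial shape or TOM20 abundance, but fragmented mitochondria should still sediment, and each culture has its own input.

I expect TOM20, near 16 kDa, mostly in the pellet, and LDH, near 36 kDa, mostly in the supernatant. With equal cell equivalents and linear detection, pellet plus supernatant should roughly equal input for each marker.

The material that never reaches those two lanes is the nuclear pellet, which also takes unbroken cells and trapped mitochondria. Against a post-nuclear input, poor Douncing would give faint lanes that still partition and add up properly. Against an input taken before clearing, it would appear as a shortfall in both markers, while a shortfall in TOM20 alone would suggest mitochondria lost with the nuclei. This affects yield, but should not spoil a lesson in separation.

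LDH in the pellet most likely means leftover supernatant or intact cells carried over. TOM20 in the supernatant suggests a disturbed pellet or outer membrane fragments from harsh Douncing. TOM20 missing relative to post-nuclear input points to a lost or poorly resuspended pellet, with proteolysis less likely on ice with inhibitors. A departure in all three cultures suggests a habit of technique, whereas one odd culture suggests a slip.

I will run the exercise as planned, reading the expected pattern as a crude mitochondrial pellet separated from cytosol, without taking it as proof of purity or intactness.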